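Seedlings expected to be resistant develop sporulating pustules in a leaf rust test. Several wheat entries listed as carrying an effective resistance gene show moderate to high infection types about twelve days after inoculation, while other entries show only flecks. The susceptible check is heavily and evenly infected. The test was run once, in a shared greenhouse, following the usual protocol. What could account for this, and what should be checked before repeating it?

My best bet is that the rust was virulent on the gene those entries carry, either because the isolate isn't the race you thought or because another race got into it in the shared greenhouse. The even susceptible check shows that inoculation worked, but says nothing about race.

First, group the failed entries by gene and look at the leaves. If entries sharing a gene failed together with uniformly large pustules, suspect the isolate, and check its virulence record, since a gene listed as effective may not work against it. Large pustules among flecks on the same leaf suggest mixed races, although some genes naturally give that pattern. In either case, return to a verified stock, or increase a single pustule in isolation and confirm it on differentials.

Next, check that the genes can be detected in seedlings. Lr12, Lr22a, Lr34, Lr46 and Lr67 are adult plant genes, so high seedling infection types are expected. Those entries need a flag leaf or field test.

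Temperature is the next candidate, especially for intermediate reactions. Lr18 loses effectiveness in warmth, while Lr13 and Lr17 express better in it. Look at the greenhouse records, and aim for about 20 °C with good light unless the gene needs otherwise.

Finally, the seed or gene listing may be wrong. Suspect this if one entry fails while others with the same gene hold, or if a pot contains both resistant and susceptible plants. Use a diagnostic marker where available and get fresh source seed.

Before discarding the plants, save spores from a few unexpected pustules and increase them separately. Then test these alongside the verified isolate on the failed entries, Thatcher and the matching Thatcher near-isogenic lines, scoring at 10 to 14 days. Include uninoculated susceptible plants to detect stray rust, and put a temperature logger on the bench. If an entry confirmed to carry the gene fails again while the matching near-isogenic line resists the same isolate, the entry's genetic background may be weakening the gene's effect, so don't record that as virulence. If the results still conflict, move to a growth chamber and have a rust laboratory type the isolate.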